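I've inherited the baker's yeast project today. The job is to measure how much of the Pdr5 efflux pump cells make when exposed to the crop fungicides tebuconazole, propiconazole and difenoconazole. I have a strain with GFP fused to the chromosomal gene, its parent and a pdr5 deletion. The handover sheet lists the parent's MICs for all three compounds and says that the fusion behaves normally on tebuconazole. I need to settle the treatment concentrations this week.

I could copy doses from the parent's values, but I only know that the fusion handles tebuconazole. A tag can leave one resistance untouched and take roughly eightfold off a closely related one. I have no evidence that this fusion does so, and a few plates will tell me.

I'll run all three strains on all three azoles together, in twofold steps from the deletion's MIC to twice the parent's. Parent divided by fusion gives me the loss, and fusion divided by deletion gives me the protection left. Any one-well difference needs repeating.

Some loss is acceptable, because I'm only following expression. I need a wide margin over the deletion for every fungicide, and I'll rebuild the fusion if that margin is missing.

My concentrations will then come from the fusion's own MICs, since a quarter of the parent's could stop it growing. I'll find each induction window with growth curves and anti-GFP blots. Any regulatory mutants we make in this background get compared with the fusion, and I'll report the cost of GFP for each compound.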